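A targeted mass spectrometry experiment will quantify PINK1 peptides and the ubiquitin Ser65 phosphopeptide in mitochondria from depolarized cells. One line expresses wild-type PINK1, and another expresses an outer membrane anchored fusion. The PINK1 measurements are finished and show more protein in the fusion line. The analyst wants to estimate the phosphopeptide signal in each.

Phosphopeptide production depends on active kinase, which equals total PINK1 multiplied by the fraction activated. Ordinary PINK1 peptides report only the total. The fraction appears to depend on delivery through TOM and on an intact helix, starting at Ile111, packing against the C-terminal extension. An anchor bypasses TOM, so the product can approach zero despite abundant protein. Therefore predict from route and boundaries: a clear signal for wild type, and little or none for the fusion. Because laboratories report conflicting outcomes, check by measuring the phosphopeptide against HSP60–PINK1(111–581) and kinase-inactive D384A controls.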